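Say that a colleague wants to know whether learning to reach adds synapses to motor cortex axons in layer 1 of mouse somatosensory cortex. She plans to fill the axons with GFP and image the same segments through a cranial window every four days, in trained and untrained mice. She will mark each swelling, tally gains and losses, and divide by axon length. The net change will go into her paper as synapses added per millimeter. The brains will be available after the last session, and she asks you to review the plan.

The plan measures changes in swellings, which need not equal changes in synapses. Some swellings are hollow or hold only mitochondria, and some synapses sit on the shaft between them. In fixed tissue, expect only about six in ten confocal varicosities on these axons to be synaptic. A size cutoff will not cleanly separate them. That figure rests on one animal and results differ between labs, so she needs her own check for live imaging.

For N swellings along length L, synapse density is p × N / (s × L), where p is the fraction of swellings that are synaptic and s is the fraction of presynaptic sites detected optically. She should first recompute her effect over widely varying p and s, letting them differ between groups and sessions. A 20% rise in swellings would vanish, for example, if p fell from 0.6 to 0.5.

If the conclusion depends on those values, she should measure them, ideally in several mice per group:

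1. After the last session, add 5 µM DiD to the perfusion flush to label vessels. Fix with 2.5% paraformaldehyde and 1.25% glutaraldehyde.
2. Image the tracked axons and vessels by confocal at about 100 × 100 × 450 nm.
3. Acquire volume electron microscopy (EM) at about 11 × 11 × 30 nm, covering at least 40–50 µm per side.
4. Fit an affine registration to vessel branch points.
5. Trace EM axons crossing a 5 µm cube at the predicted position, keeping those that stay within 5 µm of the fluorescent path. Usually one remains after about 40 µm. Confirm it by its varicosity pattern.
6. Score the swellings marked in the final live session for p, and search the shafts for s.

This calibrates the final density comparison. Earlier gains and losses should be reported as varicosity turnover. If her conclusion survives the recalculation, or EM is unavailable, she should publish raw varicosity density with the sensitivity range.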